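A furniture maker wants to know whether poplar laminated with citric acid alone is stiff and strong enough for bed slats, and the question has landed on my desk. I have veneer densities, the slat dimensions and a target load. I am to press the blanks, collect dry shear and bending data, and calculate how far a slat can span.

Above all, I must lay up each joint with one acid-treated face against an untreated one. Coating both can make the plies separate, and my span calculation would then describe faulty joints and undersell the material. Each joint gets 134 g/m² of 50% solution on its lower surface only. I will dry the sheets, confirm their orientation and press in stages to a maximum of 3 MPa at 180 °C. Since this recipe is unoptimised, I want closed edges and at least 1 N/mm² in dry shear before bending anything.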